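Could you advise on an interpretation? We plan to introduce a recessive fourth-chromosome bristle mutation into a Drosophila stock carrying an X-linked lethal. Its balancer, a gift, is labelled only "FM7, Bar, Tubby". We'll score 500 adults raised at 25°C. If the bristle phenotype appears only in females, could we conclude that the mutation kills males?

All your surviving males will carry one borrowed chromosome, and whatever a stock secretly harbours tends to be blamed on the experiment. Cell biologists meet this when undetected Mycoplasma changes how RNA fragments after drug treatment, and they credit the cells. You could similarly be assigning the balancer's defect to your gene.

Tubby makes me suspect FM7-A, though the label can't prove it. That balancer is an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth. Its males die when homozygous for any other fourth.

Cross your balancer females to males homozygous for a known recessive fourth marker, then backcross the balancer daughters. Essentially no marked balancer sons, instead of half, indicates the translocation. Judge your mutation's viability in males with normal X chromosomes.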